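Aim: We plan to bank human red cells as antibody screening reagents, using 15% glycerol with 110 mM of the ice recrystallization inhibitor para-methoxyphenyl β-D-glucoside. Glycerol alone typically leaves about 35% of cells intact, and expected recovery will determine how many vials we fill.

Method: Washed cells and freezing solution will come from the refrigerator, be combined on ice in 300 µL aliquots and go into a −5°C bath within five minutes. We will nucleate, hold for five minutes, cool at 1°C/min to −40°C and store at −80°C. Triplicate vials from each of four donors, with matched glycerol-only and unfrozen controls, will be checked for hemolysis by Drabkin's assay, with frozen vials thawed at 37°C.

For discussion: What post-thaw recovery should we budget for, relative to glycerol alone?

Our cells will be cold from the moment they meet the freezing solution, with only about ten minutes before the cooling ramp begins. Red cells are ordinarily glycerolized at room temperature or warmer, where solutes cross the membrane much faster, so we should consider what will actually be inside them when they freeze.

Glycerol is the smaller concern. Human red cells are very permeable to it, and even on ice we would expect substantial entry within minutes. Any shortfall will also show in our matched glycerol-only vials. The glucoside is much larger, carries a polar sugar and cannot be expected to use the glycerol channel. Whether it crosses through the lipid or on a carrier, cold should slow it sharply, so most of it may still be outside at nucleation.

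It could still restrain the growth of extracellular ice crystals there, and so give some benefit. However, any protection that depends on reaching the cytoplasm would be largely lost. An extra 110 mM of external solute will also shrink the cells before freezing, which could help or hurt. We therefore can't assume that a gain obtainable after warm equilibration will carry over to our schedule.

The other steps give us little reason for concern. Deliberate nucleation at −5°C prevents erratic deep supercooling, and 300 µL aliquots should thaw quickly at 37°C. The unfrozen controls will reveal lysis caused by the solutions themselves, and pairing within four donors keeps donor differences from posing as an additive effect. Drabkin's assay suits the comparison, although it counts cells that survive thawing, and we will lose some more when we wash out the glycerol.

We can be fairly confident that cold mixing limits glucoside uptake, but much less sure how much protection depends on that uptake. Since overestimating recovery would leave the bank short, we should budget for no improvement over glycerol alone, meaning about 35% intact at thaw, or roughly three cells frozen for each one needed before washing losses. Before filling the bank, we should add one paired set of vials, with and without inhibitor, held for ten minutes at room temperature before cooling. We can then cut the vial count if either handling gives a consistent gain across the donors.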